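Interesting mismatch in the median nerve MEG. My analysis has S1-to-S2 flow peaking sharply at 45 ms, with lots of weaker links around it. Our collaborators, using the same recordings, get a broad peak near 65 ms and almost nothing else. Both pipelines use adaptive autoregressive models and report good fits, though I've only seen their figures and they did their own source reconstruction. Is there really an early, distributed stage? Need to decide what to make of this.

I wouldn't claim an early distributed stage yet. My best bet is that your filter adapts faster, giving sharper timing but spurious weak links, while theirs smooths and delays the peak. With a General Linear Kalman Filter, this can happen at identical update coefficients if you fit all trials jointly and they fit each separately and average, so ask what they did. Your timing could be closer to the truth even if the extra links are noise, and good fits won't decide it.

1. Swap source time series and run both models on both sets. This shows whether the difference follows the model or the reconstruction.
2. If it follows the model, match trial handling, sampling rate, order, normalisation and plotting threshold, then sweep the update coefficient. Joint Kalman fits can overfit at high sampling rates, so also try about 500 Hz with proportionally fewer lags. If single-trial fitting or slower adaptation moves your peak toward 65 ms and removes the weak links, you've explained the mismatch.
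3. If it follows the reconstruction, suspect leakage. Compare region definitions and cross-talk, and check that net direction flips when you reverse time.
4. Simulate a lone S1-to-S2 connection with known timing, project it to the sensors with realistic noise, and run both pipelines to measure their delays and false links.

I'd believe the early stage if its links replicate across split halves, exceed trial-shuffled and simulated false links, and survive both reconstructions. Until then, report S1-to-S2 flow with a method-dependent peak at 45 to 65 ms.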